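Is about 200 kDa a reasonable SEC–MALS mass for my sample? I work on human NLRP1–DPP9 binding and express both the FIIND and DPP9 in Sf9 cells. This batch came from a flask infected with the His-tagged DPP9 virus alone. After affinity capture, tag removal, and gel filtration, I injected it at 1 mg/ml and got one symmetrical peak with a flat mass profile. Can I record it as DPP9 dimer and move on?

Yes, record it as DPP9 dimer and carry on. Divide the measured mass by the monomer mass calculated from your construct, roughly 100 kDa, and you get two subunits, as expected. The symmetrical peak and flat profile support a single species.

That same number is a warning when someone coexpresses FIIND with DPP9 and expects the ternary complex. FIIND remains tightly folded together after cutting itself, so it provides too little free UPA. Pull-down and preparative gel filtration look fine, but the weakly bound FIIND drops off during SEC–MALS. The remedy there is to coexpress a separate SUMO–UPA fusion and look for a leading species around 250–265 kDa. Reports on that assembly are mixed, so anyone attempting it should compare preparations with and without the fusion.

Your flask received only the DPP9 virus, so there was no NLRP1 partner to lose. Just make the routine checks of detector normalization, baselines, and purity on a gel, then aliquot the protein for your binding experiments.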